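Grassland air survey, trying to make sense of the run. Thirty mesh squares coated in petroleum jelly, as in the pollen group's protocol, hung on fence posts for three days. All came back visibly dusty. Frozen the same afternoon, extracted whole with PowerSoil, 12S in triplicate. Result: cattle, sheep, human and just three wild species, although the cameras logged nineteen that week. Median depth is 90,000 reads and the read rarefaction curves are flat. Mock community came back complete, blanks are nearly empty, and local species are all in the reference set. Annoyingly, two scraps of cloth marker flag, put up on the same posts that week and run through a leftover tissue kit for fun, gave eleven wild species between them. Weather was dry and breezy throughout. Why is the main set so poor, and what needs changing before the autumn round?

My best bet is the combination of grease and PowerSoil. Sticky coatings suit pollen, but dry cotton extracted with a tissue kit tends to recover more vertebrate species. Petroleum jelly may coat dust and beads and keep lysis buffer out, while PowerSoil's inhibitor removal can sacrifice some already scarce DNA. Cloth may also catch more animal debris than open mesh, and PCR inhibition comes third. The flags show that wild DNA was reaching the posts, and your curves and controls give no reason to sequence deeper.

First, spike a little mock community into a few mesh extracts, neat and diluted 1:10, and compare with the same spike in water. Poor amplification that improves on dilution means inhibition, so a cleanup might rescue this set.

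For autumn, switch to dry sterile cotton gauze and a tissue kit such as DNeasy Blood & Tissue. Change both, because cloth can lose much of its advantage with a soil kit. Hang pieces about 10 cm square, free to flutter, for a week. Digest overnight at 56 °C in enough buffer and proteinase K to cover them, then spin the cloth in a basket to recover the lysate it holds.

If there's time to confirm this first, hang two greased meshes and two clean cloths of equal area on each of five posts for three days. Extract one of each with PowerSoil and the other with the tissue kit, including unexposed blanks. That separates collector from kit. Check whether the flags were larger or stayed out longer, too, as that could explain some of their advantage.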